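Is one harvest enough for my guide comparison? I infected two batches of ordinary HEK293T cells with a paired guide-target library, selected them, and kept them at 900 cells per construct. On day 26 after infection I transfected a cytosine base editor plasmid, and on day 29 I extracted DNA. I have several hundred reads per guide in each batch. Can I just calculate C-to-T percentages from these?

**Best answer:** Yes, you can. Day 29 would worry me if your cells had been making the editor ever since infection. In that setting, cells with weak activity may outgrow the rest, and after roughly three weeks you can see lower editing and poorer replicate agreement despite good coverage. Your cells first met the editor three days before extraction, so the preceding weeks could not have selected against it. Take edited reads over total reads for each guide and position, make your usual adjustment for lentiviral recombination, and compare the batches before combining them.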